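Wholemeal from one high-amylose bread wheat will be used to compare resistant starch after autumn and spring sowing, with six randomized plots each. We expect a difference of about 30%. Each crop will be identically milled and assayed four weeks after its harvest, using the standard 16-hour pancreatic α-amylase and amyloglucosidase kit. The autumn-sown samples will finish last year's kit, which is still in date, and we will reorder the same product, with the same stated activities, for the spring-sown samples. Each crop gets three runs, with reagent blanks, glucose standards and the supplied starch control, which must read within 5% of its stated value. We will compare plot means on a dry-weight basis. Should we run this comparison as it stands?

The assay defines resistant starch as whatever survives 16 hours of digestion. Two results are therefore comparable only if the digestions were equally effective on the material being tested.

Several possible differences are already covered. Identical milling limits processing differences, the fixed four-week interval matches storage time, and dry-weight reporting removes moisture. Six randomized plots per treatment should resolve a 30% difference if plot variation is around 10%, since the standard error of the difference would then be about 6%.

The remaining difference is the kit, which changes exactly when the sowing treatment does. Stated activities are nominal values measured on convenient substrates, and being in date does not mean that no activity has been lost. An older pancreatic preparation and a new lot could thus attack intact granules at different rates. Three runs would repeat that bias, while blanks and glucose standards check only background and glucose measurement.

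The question then turns on the supplied control. It can stand in for the samples if it responds to enzyme strength as they do. A starch with a readily digested fraction and a highly resistant remainder is near a plateau by 16 hours, so it reads much the same with somewhat more or less enzyme. High-amylose wheat wholemeal cannot be assumed to behave that way. Its slowly digested granules, partly enclosed in protein and cell walls, may still be disappearing when the reaction is stopped.

The size of that risk matters because the result is a small remainder. For illustration, digesting 90% of the starch with one kit and 92% with the other lowers resistant starch from 10% to 8% of the total. That is a 20% relative change, comparable to the expected effect, and it could occur while a less sensitive control passes within 5%. No such lot difference has been measured, but this design could not distinguish it from a sowing effect.

The comparison should therefore be changed before it is run. Order enough of one new lot to assay both crops, keeping the four-week interval, and use last year's kit elsewhere. Because the assay dates will still differ, include frozen aliquots of one high-amylose wholemeal in every run to reveal any drift that the supplied control might miss.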